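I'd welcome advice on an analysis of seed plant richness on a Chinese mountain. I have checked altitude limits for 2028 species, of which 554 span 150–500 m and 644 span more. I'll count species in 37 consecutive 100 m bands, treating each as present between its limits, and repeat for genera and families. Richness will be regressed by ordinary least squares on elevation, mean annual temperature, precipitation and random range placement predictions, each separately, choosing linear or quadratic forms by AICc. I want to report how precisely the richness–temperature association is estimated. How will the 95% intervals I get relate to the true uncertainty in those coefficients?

Your intervals will be calculated as though each of the 37 bands supplied an independent departure from the fitted curve, so that errors tend to cancel. But 1198 of your 2028 species, about 59%, span at least 150 m, and 644 span more than five bands' worth of altitude. Because those species are counted in every band they cross, they dominate the counts even more than that percentage suggests. Adjacent bands therefore contain largely the same plants.

Similar richness in neighbouring bands would be harmless if temperature explained all the similarity, since it is the residuals that must be independent. That is unlikely here. A surplus of species in one band carries into the next through range filling, and a linear or quadratic curve will leave runs of positive and negative residuals. Temperature also changes smoothly, so these runs shift the coefficients instead of cancelling. As a rough guide, a neighbouring residual correlation of 0.6 to 0.8 leaves the equivalent of only four to nine independent bands and makes standard errors two to three times too small. Genera and families have broader ranges and will probably be affected at least as much. AICc will also favour extra curvature too readily.

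Bands also differ in area, precipitation, collecting effort and distance from the ends of the gradient. These vary systematically with temperature, so separate regressions cannot isolate its effect, and wider intervals would not remove that confounding.

Your 95% intervals will very likely be too narrow, plausibly by a factor of two or more, although the actual factor must be estimated from the data. Keep the curve as a description, inspect the residual correlogram, and refit by generalized least squares with correlation that decays with altitude separation, comparing forms under maximum likelihood. Report those intervals as approximate, given only 37 bands, and as describing the association along this one mountain.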